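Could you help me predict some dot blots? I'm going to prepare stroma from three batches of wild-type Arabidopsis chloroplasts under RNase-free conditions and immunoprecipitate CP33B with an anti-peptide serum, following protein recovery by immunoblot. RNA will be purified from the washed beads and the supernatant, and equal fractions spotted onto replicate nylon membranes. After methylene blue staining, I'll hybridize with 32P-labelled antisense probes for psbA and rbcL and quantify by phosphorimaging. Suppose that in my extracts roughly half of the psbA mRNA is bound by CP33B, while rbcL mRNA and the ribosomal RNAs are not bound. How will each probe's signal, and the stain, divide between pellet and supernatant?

The psbA signal should divide roughly equally between pellet and supernatant, while nearly all the rbcL signal and methylene blue stain will be in the supernatant.

Bound psbA follows CP33B, so its pellet share scales with the recovery on your immunoblot: precipitating 80% of the protein would bring down about 40% of the transcript. The stain mainly reports ribosomal RNA, leaving the pellet spot essentially blank.

Could abundant RNAs stick to the beads or antibody and blur this? Washed beads typically retain only traces, roughly a percent or less. Because you are spotting equal fractions, that would give at most a faint rbcL dot, far below psbA's pellet share.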